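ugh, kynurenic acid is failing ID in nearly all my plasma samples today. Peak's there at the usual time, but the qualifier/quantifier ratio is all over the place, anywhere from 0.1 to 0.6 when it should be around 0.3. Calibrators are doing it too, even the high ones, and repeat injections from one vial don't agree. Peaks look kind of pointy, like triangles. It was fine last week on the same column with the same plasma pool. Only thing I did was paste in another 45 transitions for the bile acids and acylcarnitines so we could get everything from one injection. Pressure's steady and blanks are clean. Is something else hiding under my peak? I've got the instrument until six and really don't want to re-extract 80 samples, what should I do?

It's very unlikely that anything is hiding there. Those 45 extra transitions have almost certainly stretched your cycle time, leaving too few points across the peak. That gives you triangles and erratic ratios, even in high calibrators. Your extracts should be fine, so don't re-extract.

Pause the queue and count the points across one peak. You want 12 to 15, and I'd expect you have about five or fewer. Then load last week's method and inject a mid calibrator three times. If the ratio settles near 0.3, reinject the samples with calibrators and QCs. Today's areas are unreliable too, so don't just widen the ratio tolerance.

Check now whether the run fits before six. At five minutes each, 80 samples take nearly seven hours, so ask for the overnight slot or run priority samples and freeze the rest, tightly capped, to run with their own calibrators and QCs.

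If you have plenty of points but they're jagged, the software may have squeezed the dwell times instead, and the old method fixes that too. If the old method also fails, check for unstable spray.

Combine the panels another day using scheduled MRM, with 30 to 60 second windows, dwells of at least 5 to 10 ms and a cycle around 0.5 seconds for a six-second peak. Watch for added polarity switching, which also costs time.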